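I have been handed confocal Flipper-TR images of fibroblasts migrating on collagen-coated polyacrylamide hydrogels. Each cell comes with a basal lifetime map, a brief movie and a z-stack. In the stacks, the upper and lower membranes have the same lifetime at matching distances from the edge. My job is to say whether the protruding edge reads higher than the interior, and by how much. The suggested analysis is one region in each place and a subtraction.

A basal confocal image collects photons from a slice of finite thickness. Under the cell body, that slice mostly samples the lower membrane, while at the outline it also catches membrane curving up and over. My edge pixels will therefore be a mixture.

That matters when the two surfaces read differently. On glass, free membrane is about 0.25 ns above adhered membrane, which probably explains the high-lifetime rim in the outer 1–2 µm, even at edges that are pulling back. With such data I would fit the slope beyond the rim or compare against a rear region that shares it.

These cells are on hydrogels, though, and their stacks show equal upper and lower lifetimes. Mixing two equal values cannot raise the edge reading. The suggested subtraction answers the question, so I will use it.

1. I will identify protruding edges from the movies, since a cell's long axis need not match its direction of travel.
2. I will draw one region along the protruding edge and another in the basal interior behind it, keeping their sizes and separation fixed across cells.
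3. I will extract both lifetimes with identical fitting settings, making sure that each region has enough photons.
4. For each cell, I will calculate Δτ = τ(edge) − τ(interior).
5. I will report the mean difference in nanoseconds with a confidence interval, showing individual cells and accounting for which preparation they came from. Pixels will not count as replicates.

Subtracting within each cell also removes variation in overall lifetime from one cell to the next. If Δτ is reliably positive, I will report that the protruding edge has the higher lifetime, which in cells generally indicates higher tension. I will state the distance between the regions so that others can repeat the measurement.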